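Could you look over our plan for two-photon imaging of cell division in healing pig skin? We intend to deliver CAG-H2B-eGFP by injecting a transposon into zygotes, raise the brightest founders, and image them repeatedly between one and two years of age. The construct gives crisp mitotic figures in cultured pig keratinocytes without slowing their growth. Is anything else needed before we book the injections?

Change the construct first. Pigs strongly expressing CAG-H2B-eGFP can look normal at birth, then develop severe neurodegeneration at three to five months, which your cultures cannot exclude. Excess histone fusion is the likely, unproven cause, so don't count on transposon delivery to help. Instead, use Cas9 to insert promoterless IRES-H2B-eGFP into one ACTB allele's 3′ untranslated region, preserving the coding sequence, stop codon and polyadenylation signal. Expect healthy breeders with about half the brightness, ample for ordinary chromosome imaging. Test your imaging depth, and monitor gait well beyond five months.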